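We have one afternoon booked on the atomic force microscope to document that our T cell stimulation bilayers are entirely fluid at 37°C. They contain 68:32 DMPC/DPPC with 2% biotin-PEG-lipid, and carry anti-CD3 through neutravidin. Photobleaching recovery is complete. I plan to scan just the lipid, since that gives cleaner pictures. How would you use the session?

Spend it on a before-and-after pair. Scan the bare membrane at 37°C, inject neutravidin at your stimulation loading, wait an hour and rescan. Your blend is only slightly above melting, where coupling can apparently generate gel nanodomains that a lipid-only picture would miss. Recovery stays complete because anchors detour around them.

Afterwards, compare diffusion against DMPC with matching support, anchors, coating and temperature. A small, repeatable slowdown supports obstruction. Gel identity remains an inference, so if time allows, see whether heating reversibly erases the new features.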